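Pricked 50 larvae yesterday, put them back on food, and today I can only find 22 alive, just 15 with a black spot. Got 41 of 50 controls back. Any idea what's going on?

My best bet is that the pricks are going too deep. Your controls give 82% recovery against 44% for pricked larvae, so the wounding is costing you nearly half. Dead larvae collapse and disappear into food quickly, which is why you don't find them.

Use a fine, unhooked needle on briefly chilled larvae, and go in at a shallow angle through the posterior side wall, just breaking the cuticle. Avoid the dorsal midline, where the heart runs, and discard any with gut or fat body protruding. In early third instars pricked in PBS, these can burst out of even a careful wound. If you see that, prick under mineral oil, which helps keep them in, and leave the larvae in the oil on ice for ten minutes, controls included.

The other likely loss is wounded larvae drowning in wet food or crawling off and drying out. Recover them on a lidded apple juice agar plate with a dab of stiff yeast paste, where they're also easier to find.

The seven without spots were probably never pierced, or have marks too small to see easily. Roll them over under the scope against a white background.

Next time, plate 20 pricked larvae and 20 handled controls, and count at one hour and the next morning. Early deaths point to depth or extruded organs, while healthy, unmarked larvae suggest misses. If they look fine but die overnight, suspect infection, and use fresh plates and an ethanol-cleaned needle. Until survival improves, prick three to four times the number you need.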